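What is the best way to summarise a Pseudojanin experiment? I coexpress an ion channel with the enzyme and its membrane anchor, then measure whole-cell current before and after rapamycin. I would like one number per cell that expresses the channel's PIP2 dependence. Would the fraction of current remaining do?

Such recordings come from cells that have contained active phosphatase since expression began. A highly PIP2-sensitive current can be almost gone before rapamycin, making your fraction misleading. This varies between channels and labs, so check yours.

Record uninduced cells alongside phosphatase-dead controls with anchor, equally long after break-in. Choose by fluorescence, keep tiny currents, and divide by capacitance. Calculate basal inhibition as 1 − (mean test density / mean dead-control density). If baselines match, compare your fractions with time-matched dead controls. Otherwise, report the loss, since your fractions describe only what survived.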